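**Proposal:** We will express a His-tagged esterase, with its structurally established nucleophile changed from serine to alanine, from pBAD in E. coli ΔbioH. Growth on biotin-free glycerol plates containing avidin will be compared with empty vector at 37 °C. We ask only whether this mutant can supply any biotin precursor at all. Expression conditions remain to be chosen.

**Review:** A nominally dead protein is being judged by a very sensitive response. That misleads when leftover function is mistaken for independence, as when actin branches surviving the inhibitor CK-666 make branching seem unimportant. Cells need so little biotin that an induced nucleophile mutant can grow, so searches for that residue should be scored uninduced.

Here, however, the residue is already assigned, and leftover function is the very thing sought. Magnifying it cannot turn a true no into a yes. Induce in the ordinary way with 0.02% arabinose, and take growth where the empty vector fails as evidence that the mutant supplies some precursor.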